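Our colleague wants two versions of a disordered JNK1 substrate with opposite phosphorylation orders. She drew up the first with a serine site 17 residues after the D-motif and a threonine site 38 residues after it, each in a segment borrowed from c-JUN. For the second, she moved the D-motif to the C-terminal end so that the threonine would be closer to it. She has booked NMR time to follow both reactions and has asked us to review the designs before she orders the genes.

Keep the D-motif ahead of both sites, and reverse the order by exchanging serine and threonine within matched flanks. Her second design puts both sites upstream, where they react very slowly and may never finish. Rearranging their downstream distances is also unlikely to work, because spacing matters little between about 13 and 43 residues. In c-JUN it only appears to matter because the near sites are serines and the far ones are threonines.

1. Retain positions 17 and 38 downstream in both constructs.
2. Give the two sites the same flanks, with proline directly after each acceptor. This deserves the most care, since unequal flanks can override serine's advantage.
3. Put serine at 17 and threonine at 38 in one construct. Exchange just those residues in the other.
4. Make single alanine mutants to assign the NMR peaks, and record time courses. Fit each site to p(t) = 1 − exp(−kt) and confirm that it nears completion. The late site needs about 3/k_slow to reach 95%.
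5. Determine r = k_fast/k_slow separately for the two constructs. When the early site is 90% modified, the late site is at 1 − 0.1^(1/r), which is 68% for r = 2 and 21% for r = 10.
6. If the order does not flip, suspect flank bias. Equalise any remaining differences, or move each acceptor together with its flanks.
7. Look for lag phases and for altered rates in the alanine mutants. If neither appears, treat the sites as independent, with a fraction r/(1 + r) of molecules modified at the fast site first.

Clean reversal with matched flanks is an inference drawn largely from one scaffold with few replicates. Other laboratories report mixed findings, so the rules may not apply to every substrate. She should test the exchanged pair alongside a control in which only the spacing changes.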